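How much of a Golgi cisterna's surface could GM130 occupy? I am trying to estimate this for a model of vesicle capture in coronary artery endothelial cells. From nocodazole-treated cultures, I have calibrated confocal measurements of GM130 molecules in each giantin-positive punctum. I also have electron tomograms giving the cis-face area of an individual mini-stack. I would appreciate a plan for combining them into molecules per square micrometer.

The standard calculation divides mean molecules per punctum by the area of one stack, but those quantities may describe different things. Around half of endothelial puncta can be two linked mini-stacks. You would be placing two stacks' protein on one stack's membrane, making the overall density roughly 1.5-fold too high.

Use your tomograms to find the single-stack length, l, which should be near 0.6 μm. In deconvolved giantin images, measure the length L of each punctum, treating touching partners as one object. Its stack number is n = max(1, round(L/l)). After background subtraction, calculate for each cell:

Density = Σ GM130 molecules / (A × Σ n).

Here A is the cis-face area of one stack, and both sums run over the same puncta.

This pairing may not hold in every culture, as other groups' results are mixed, so search your tomograms for adjoining stacks. Check too that puncta scored as two contain about double the GM130. Report their proportion, and carry the uncertainty from l and thresholding into the capture model.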